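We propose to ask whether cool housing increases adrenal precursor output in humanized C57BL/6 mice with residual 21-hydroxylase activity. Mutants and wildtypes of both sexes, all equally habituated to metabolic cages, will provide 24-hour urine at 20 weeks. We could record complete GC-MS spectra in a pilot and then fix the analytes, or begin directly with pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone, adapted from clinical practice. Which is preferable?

Review: Collection stress is the obvious objection, but equal habituation reasonably answers it. My concern is that the second option imports its endpoints from another species. When an animal clears a compound by different routes, extra production may flow into metabolites outside the imported panel, and the measured response can be too small.

Here any added progesterone meets the mouse's strong hydroxylating activity, for which the clinical analogues make too little allowance. They have not been shown to fail, but a flat result could be mistaken for evidence that temperature has no effect.

I support the pilot. It should target the compound already known to identify mutants of both sexes, a tetrahydroprogesterone with three additional hydroxyls, tentatively 6, 11 and 16. Retain tetrahydrocorticosterone for females only, since it is undetectable in male urine of either genotype.

Compare genotypes within sex and include unassigned peaks. Treat m/z 683, 652 and 562 as calculated starting points for the methyloxime-trimethylsilyl derivative, and verify retention index and the full fragmentation pattern, as tetrahydrocortisol shares the formula. Select the monitoring ions from that spectrum. Since the marker's response to interventions is unknown, budget for plasma progesterone at both temperatures and check that the two measures agree.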